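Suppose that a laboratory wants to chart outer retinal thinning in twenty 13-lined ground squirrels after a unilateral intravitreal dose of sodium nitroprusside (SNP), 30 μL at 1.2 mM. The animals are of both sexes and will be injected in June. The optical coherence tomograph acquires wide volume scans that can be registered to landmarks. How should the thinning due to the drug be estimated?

Patchy lesions might escape a single scan line, but wide volumes allow sampling at many locations.

The harder choice is the reference, since a one-sided treatment seems to supply a free control on the other side. Local delivery, however, does not guarantee local action. Where an effect extends to the control, comparison recovers only the excess on the treated side.

If the SNP eye loses a fraction t and its fellow loses c, apparent thinning from equal baselines is 1 − (1 − t)/(1 − c). True losses of 30% and 20% would thus appear as 12.5%, and substantial degeneration would be described as mild.

Damaging doses of SNP can indeed injure the vehicle-injected fellow eye in this species. Data are few, and neither the mechanism nor the typical value of c is known, so it must be measured.

The laboratory should randomize animals to SNP opposite vehicle, or to vehicle on both sides. It should image all eyes at baseline and on days 1, 3, 7, 14 and 21, assessing thinning from day 14, once distortion has subsided. Each eye's fractional loss is calculated from its own baseline. Mean loss in vehicle-only animals is then subtracted from that in SNP eyes to give the drug effect, and from that in fellow eyes to give the contralateral injury.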